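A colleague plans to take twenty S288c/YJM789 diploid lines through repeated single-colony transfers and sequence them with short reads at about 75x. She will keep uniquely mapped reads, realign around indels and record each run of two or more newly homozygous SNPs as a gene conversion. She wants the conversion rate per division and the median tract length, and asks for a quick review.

The two-SNP minimum should change. Even with this depth and processing, tracts under ten SNPs in this hybrid, especially those with two or three, sometimes include calls that spores from the same line contradict, possibly through misgenotyping of the diploid. Tracts of ten or more agree with the spores. Her plan would let questionable events into both estimates. She should list shorter tracts separately, admitting them only after tetrad or Sanger confirmation. Since real small conversions will be excluded too, she should state her minimum, and calculate the rate and median from tracts with at least ten SNPs.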